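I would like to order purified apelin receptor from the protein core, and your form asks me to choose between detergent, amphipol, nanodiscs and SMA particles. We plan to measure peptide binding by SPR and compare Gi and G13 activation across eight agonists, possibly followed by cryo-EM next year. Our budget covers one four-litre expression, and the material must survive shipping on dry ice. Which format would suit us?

Choose nanodiscs. They provide a bilayer for G protein coupling, leave both receptor faces accessible, avoid detergent in SPR, and generally tolerate freezing. I'd request MSP1E3D1 with 3:2 POPC:POPG and about 10% cholesterol, with empty discs removed using the receptor's tag, followed by size exclusion. The construct should have intact intracellular loops and no mutations that lock it inactive.

The main cost is yield, as reconstitution can lose half the receptor or more. Ask for a small pilot before committing the batch, and keep about a third frozen in LMNG/CHS if yield allows. That reserve suits cryo-EM complex assembly, although four litres may not cover both the assays and a structure.

Request 10 to 20 µL aliquots at 5 to 10 µM, flash frozen in 20 mM HEPES pH 7.5, 100 mM NaCl and 10% glycerol, and store them at minus 80°C. Have the core check one thawed aliquot for aggregation and apelin binding before shipping. Remove the glycerol before making grids.

For SPR, ask for biotinylated scaffold protein and matching empty discs for the reference channel. These matter because apelin peptides are basic and stick to anionic lipids. If the pilot shows high background, reduce the POPG or raise the salt. Peptide signals will be small, so capture at high density, and use single-cycle kinetics to avoid regeneration.

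For the agonist comparison, establish Gi and G13 responses with apelin-13 first and normalise each pathway to it. G13 exchanges nucleotide slowly, so allow longer incubations and keep cellular BRET as a fallback.

If the pilot recovery is poor, take everything in LMNG/CHS, which gives the most material but may weaken coupling. That can sometimes affect just one agonist with one G protein, mimicking selectivity even when apelin-13 activates both, so recheck any missing response in bicelles or membranes before calling an agonist biased. Amphipols are better suited to imaging than to activation assays. SMA particles retain native lipids, but the polymer is sensitive to the magnesium your G protein assays need.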